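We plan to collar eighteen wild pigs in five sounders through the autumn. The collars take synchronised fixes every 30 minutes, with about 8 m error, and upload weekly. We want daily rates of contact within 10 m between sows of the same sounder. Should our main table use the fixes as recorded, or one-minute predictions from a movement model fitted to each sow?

Your second option estimates two positions separately and then asks whether the gap between them is small. Each estimate can be reasonable while the gap is wrong, because nothing in the fitting keeps together things that travel together.

A fitted track need not pass through a sow's fixes, and with an error so near your threshold, a few metres can carry her out of contact. This is probably why interpolation can lower rates between group-mates, even while it uncovers meetings between animals that rarely associate. Your sows have many contacts to lose, and the losses can exceed the gains, making a tight sounder look loose.

Build the table on the recorded fixes, accepting that they miss brief encounters, and check any interpolated rates against them pair by pair. First collapse the predictions into 30-minute windows, scoring one contact if any minute is within 10 m. Even that generous rule may not restore what was lost. Count the pairs gained, lost, increased and decreased, and inspect the predicted separations at times when the fixes show contact. Wherever contacts have been erased, print the interpolated rate only with the raw rate beside it.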